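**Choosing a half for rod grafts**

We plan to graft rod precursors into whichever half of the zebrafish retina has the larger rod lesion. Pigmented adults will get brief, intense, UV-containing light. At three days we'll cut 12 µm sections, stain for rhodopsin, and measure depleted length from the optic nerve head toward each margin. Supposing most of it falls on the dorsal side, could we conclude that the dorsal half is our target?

**Best answer**

Your conclusion is about halves, but your measurement starts from an anatomical landmark. Those agree only if the landmark is central. When it sits to one side, everything between it and the real centre is credited to the wrong half, and if the thing being measured is concentrated there, the comparison can flip.

The zebrafish optic nerve head lies within the ventral half. Your kind of exposure damages rods in a narrow horizontal band, much of it dorsal of the nerve yet ventral of the midpoint. You could therefore get exactly the result you describe and send your grafts to the half with the smaller lesion. Dividing by each side's length won't help, because the band still carries the wrong label.

Define the halves by distance. Trace the retinal arc from the ventral to the dorsal margin, call its length L, and divide it at L/2. Mark the rod lesion's borders using a fixed threshold, such as at least 50% less rhodopsin signal than at matching positions in unlesioned retina. Express the lesion length on each side of the midpoint as a percentage of L/2, and compare within each fish. If you add cone markers, give each subtype its own borders. Choose the graft site from the rod extents measured from the midpoint.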